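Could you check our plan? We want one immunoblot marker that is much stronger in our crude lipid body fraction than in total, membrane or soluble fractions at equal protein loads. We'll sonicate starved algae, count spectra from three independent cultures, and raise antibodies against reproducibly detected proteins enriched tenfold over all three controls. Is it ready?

Most people would worry about chance hits, but requiring detection across three cultures addresses that.

More interesting is your pass mark, since any compulsory property excludes the true cases that lack it. In crude preparations like yours, an abundant, real coat protein can be unenriched against every control, possibly because contaminants dilute it and some is shed. Anyone hunting droplet residents should therefore admit proteins on abundance alone, and shouldn't judge cutoffs or preparations by that protein's ratio.

You may well lose it too. However, you want a band that distinguishes these fractions, and a protein with equal shares in all of them cannot give one, wherever it lives in the cell. Keep the tenfold filter, choose a well-detected survivor and order the antibody.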